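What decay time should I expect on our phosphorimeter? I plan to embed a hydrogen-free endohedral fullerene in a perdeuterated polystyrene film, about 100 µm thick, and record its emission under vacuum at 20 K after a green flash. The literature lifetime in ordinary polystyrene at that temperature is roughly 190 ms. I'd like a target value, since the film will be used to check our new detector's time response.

You would be treating a long lifetime as a constant of the molecule while replacing the material around it. What you observe, though, is internal decay plus decay assisted by the host. When their sum is only a few per second, a tiny change in the host's part is easy to see.

With this kind of fullerene in frozen toluene, deuterating just the solvent can add about a third to the lifetime, although the emitter has no hydrogen. Probably C–D vibrations carry off the energy less easily. The evidence is slim, and for polystyrene it is only a suspicion. Still, a similar change would put you near 250 ms, and you could wrongly conclude that a good detector has a slow tail.

Be prepared for anything from 190 to about 270 ms, and establish the film's own lifetime before using it as a standard. On a trusted instrument, record at least 1.4 s of decay, with flashes about 3 s apart, and check that doubling the spacing leaves the fit alone. Measure an identically prepared ordinary film too: Δk = 1/τ_H − 1/τ_D should show whether the isotope matters here. Use that ordinary film for comparison with the literature, and label each value with its polymer and isotopic composition.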